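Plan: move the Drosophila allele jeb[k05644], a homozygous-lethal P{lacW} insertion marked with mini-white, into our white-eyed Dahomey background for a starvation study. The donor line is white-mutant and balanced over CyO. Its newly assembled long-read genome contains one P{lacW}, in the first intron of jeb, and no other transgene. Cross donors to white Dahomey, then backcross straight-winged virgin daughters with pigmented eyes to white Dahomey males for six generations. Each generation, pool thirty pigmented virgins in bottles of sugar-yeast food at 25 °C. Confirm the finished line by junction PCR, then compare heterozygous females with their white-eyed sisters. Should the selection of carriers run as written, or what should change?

Selection by eye colour works provided that pigment identifies the insertion and nothing else. Both stocks are white-mutant, so no functional native white allele segregates. The assembly shows a single P{lacW} and no other transgene, which excludes a second mini-white being followed by mistake. Because the marker lies within the element that disrupts jeb, ordinary recombination cannot separate it from the allele, and the element encodes no transposase with which to move itself.

The numbers are comfortable. In the first cross, straight-winged offspring have received the insertion chromosome instead of CyO. Thereafter, half of all daughters are carriers, so about a quarter of the progeny are usable. Thirty virgins require roughly 120 emerging flies, well within the yield of a bottle. Homozygous lethality never operates, since every father contributes a normal jeb allele. A modest heterozygous disadvantage cannot eliminate the insertion either, because every mother is selected as a carrier.

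Transmission through females is the correct direction, since Drosophila males lack meiotic recombination. Unlinked donor material halves each generation, falling from 50% in the first daughters to below 1% after six backcrosses. The flanking segment shrinks more slowly and will average roughly 15 centimorgans on each side. That is the ordinary limit of such an introgression, and pooling thirty mothers retains many independent breakpoints instead of fixing one long tract.

An occasional non-virgin mother would have mated with a partly backcrossed brother, slightly delaying replacement without breaking the link between pigment and insertion. A pale carrier discarded during backcrossing costs only one fly. The final comparison uses sisters that share cytoplasm and rearing conditions, and junction PCR independently verifies that the intended insertion has been retained.

Run the selection of carriers as written. With one marked insertion in an otherwise white-mutant background, pigmented eyes can be relied on with high confidence to track jeb[k05644], and the planned junction PCR is sufficient confirmation.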